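To make the fluorescent protein smURFP ready to glow, we have bacteria produce it together with an enzyme that supplies its pigment. Heavy induction seems sensible, yet it leaves most chains unpigmented, probably by outstripping the enzyme. Light induction fills most of them.

Yeast engineers, meanwhile, multiply a repeated gene by nicking the DNA on either side. Two powerful nicks can add fewer copies than a powerful one with a milder partner, possibly because breaking both ends together frustrates repair. The mechanisms differ, but in both cases the strongest setting overshoots.

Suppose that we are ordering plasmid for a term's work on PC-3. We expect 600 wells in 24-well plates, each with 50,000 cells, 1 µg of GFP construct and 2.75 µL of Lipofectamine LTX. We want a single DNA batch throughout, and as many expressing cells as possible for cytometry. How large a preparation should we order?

Before you say 600 µg, notice that the microgram is our heavy induction, our pair of powerful nicks. Nothing milder is being tried. Our useful product is expressing cells, and abundant plasmid probably costs us some by activating innate DNA sensors. We would be paying extra for a term of poorer transfections.

Neither bacteria nor yeast can tell you where the peak lies. It happens that PC-3 does well at about 0.1 µg, where you can expect some seven positive cells in ten instead of four. Confirm that with your construct before ordering: run triplicates from 1 down to 0.05 µg, always with 2.75 µL of lipid and never with carrier DNA. If the plateau begins at 0.1 µg, order 60 µg plus a reserve.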